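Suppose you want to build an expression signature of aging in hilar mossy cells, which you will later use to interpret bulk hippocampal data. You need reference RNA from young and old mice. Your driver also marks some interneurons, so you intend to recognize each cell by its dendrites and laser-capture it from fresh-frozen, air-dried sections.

Most people would reach for ordinary GFP. But it fades from these sections within minutes, apparently by leaking out, and a signature built on guessed identities mixes cell types. Borrow an optogenetic construct instead. Express eNpHR3.0-YFP or ChR2-YFP sparsely, and the multipass protein holds its fluorophore in somata and dendrites through drying, alcohol and xylene. Confirm on unfixed slides that you can recognize your cells.

Would somata suffice with a cleaner driver? Then first test your existing EGFP or tdTomato, embedding fresh and keeping sections frozen right up to swift dehydration.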